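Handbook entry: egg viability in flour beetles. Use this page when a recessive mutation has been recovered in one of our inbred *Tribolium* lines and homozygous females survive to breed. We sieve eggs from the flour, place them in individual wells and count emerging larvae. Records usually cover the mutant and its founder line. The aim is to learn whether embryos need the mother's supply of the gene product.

1. Test founder females and heterozygous sisters beside the mutants, using one wild-type source of males. An inbred founder may be subfertile and hide an effect, whereas sisters may mask background defects and overstate it.
2. Score 300 to 400 eggs each and compare the controls first. A large gap makes the answer depend on your baseline.
3. If they differ, fix short collections at two cleavage ages and assign nuclear cycles with DAPI. Unhatched eggs can have stopped at different stages. Pilot the timing, since this approach rests on limited evidence from flies.
4. Fit cycle against maternal genotype and age by ordinal logistic regression, because cycles are ordered. Holm-correct the three comparisons.
5. Identify the founder's arrest stage, exclude embryos stalled there from every group, and refit. This can uncover a later defect. Show both fits and the excluded fractions so readers can judge the exclusion.
6. Credit the mutation only if the controls now match and it differs from both. Otherwise, background may explain the losses. Defects sharing a stage need outcrossing or rescue, because exclusion removes both.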